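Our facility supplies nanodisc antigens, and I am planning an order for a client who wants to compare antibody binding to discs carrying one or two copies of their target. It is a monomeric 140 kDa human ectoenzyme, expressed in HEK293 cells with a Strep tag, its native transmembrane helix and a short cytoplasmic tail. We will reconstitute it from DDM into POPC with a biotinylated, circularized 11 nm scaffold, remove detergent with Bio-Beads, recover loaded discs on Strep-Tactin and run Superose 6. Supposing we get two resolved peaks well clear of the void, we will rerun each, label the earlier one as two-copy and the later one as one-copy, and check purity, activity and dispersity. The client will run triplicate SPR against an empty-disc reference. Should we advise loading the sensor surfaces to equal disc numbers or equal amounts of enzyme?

Equal enzyme is the better basis, because it offers the antibody about the same number of epitopes on each surface. That only helps, though, if the peaks contain what their labels say, and elution order cannot establish this.

A one-copy disc should be roughly 300 to 400 kDa, and a second enzyme adds only 140 kDa. Protruding ectodomains may improve the separation, but I would expect those species to overlap on Superose 6, so two clean peaks would make me consider other identities. An ectoenzyme on a single helix can be clipped at its stalk during handling. If your tag is on the ectodomain, the released protein would bind Strep-Tactin and elute after the discs. Your early peak could then be mostly one-copy discs and your late peak soluble enzyme. That fragment would be active, monodisperse, stable on rerunning and nearly full length on a gel. Alternatively, the early peak could contain pairs of associated one-copy discs. I cannot say either is probable, but your checks could pass both.

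Empty discs are a smaller concern because Strep-Tactin should remove them, and large aggregates should run near the void. True two-copy discs may carry their enzymes on opposite faces, which would reduce antibody bridging, but that limits the interpretation whichever way the surfaces are loaded.

Before labelling the tubes, measure the enzyme-to-scaffold ratio in each peak by quantitative SDS-PAGE against standards of both proteins. With two scaffolds per disc, you should find 1:2 for one copy and 1:1 for two, while free ectodomain will have little or no scaffold. Ship under those labels only if the ratios agree. Then advise the client to load equal amounts of enzyme, at a density low enough that antibodies rarely bridge neighbouring discs.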